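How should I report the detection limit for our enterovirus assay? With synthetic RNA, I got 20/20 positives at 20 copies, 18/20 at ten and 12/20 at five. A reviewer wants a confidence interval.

Report 20 copies per reaction as the lowest tested level with at least 95% observed detection, and add a modelled 95% detection limit (LoD95) with its confidence interval. I'm assuming your figures are copies per reaction.

Your detection rates, with exact two-sided 95% binomial intervals, are:

- At 20 copies, detection was 100% (83.2 to 100%).
- At ten copies, detection was 90% (68.3 to 98.8%).
- At five copies, detection was 60% (36.1 to 80.9%).

The reviewer probably wants an interval on the copy number itself, which usually comes from probit regression against log concentration. My approximate calculation gives an LoD95 of 12 copies, with a delta-method interval of about 7 to 19. Fieller's method gives roughly 9 to 40, and that disagreement shows how loosely three levels constrain the slope.

Refit before quoting these figures. In R, use glm with a binomial probit link on log10 copies, then MASS::dose.p with p = 0.95. Take the estimate plus or minus 1.96 standard errors and back-transform. That gives the delta-method interval, but with these data I'd report Fieller or profile-likelihood limits, which better reflect the uncertain upper end.

You could write: "The lowest concentration detected in all 20 replicates was 20 copies per reaction. Probit regression estimated an LoD95 of [estimate] copies of synthetic RNA per reaction (95% CI [lower] to [upper], [method])."

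If you need a tighter interval, add 20 replicates each at about 1.25, 2.5 and 15 copies, spread over three days. Make fresh dilutions with carrier RNA in low-binding tubes, since adsorption matters at these levels.

State how the standard was quantified, because the interval excludes error in its assigned concentration. Synthetic RNA also bypasses extraction, so a limit per mL of specimen would require virus spiked into negative matrix and taken through the whole method.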